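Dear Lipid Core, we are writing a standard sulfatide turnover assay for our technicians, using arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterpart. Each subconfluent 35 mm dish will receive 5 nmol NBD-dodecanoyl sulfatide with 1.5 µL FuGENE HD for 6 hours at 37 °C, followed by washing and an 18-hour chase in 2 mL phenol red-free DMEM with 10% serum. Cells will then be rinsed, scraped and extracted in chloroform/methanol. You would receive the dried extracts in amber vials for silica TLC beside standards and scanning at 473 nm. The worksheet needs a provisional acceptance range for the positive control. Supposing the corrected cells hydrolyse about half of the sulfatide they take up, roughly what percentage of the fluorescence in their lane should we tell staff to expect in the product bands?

Half hydrolysed would mean about 50% in the product bands only if substrate and products were detected equally and stayed equally well in the cells. Detection looks sound. Removing the sulfate leaves the NBD on the acyl chain, the products should fluoresce similarly on silica, and galactosylceramide separates readily from sulfatide. Material stranded on the dish or in FuGENE complexes could inflate the substrate band, but washing and a long chase should limit that, and your supposition already grants that much of the lipid reaches the enzyme.

Retention is harder to defend. Arylsulfatase A performs only the first step, and these cells should have the rest of the pathway. NBD-galactosylceramide can therefore pass to NBD-ceramide and then, through ceramidase, to sphingosine and NBD-dodecanoic acid. The label stays with that fatty acid, which is relatively polar, is reused poorly compared with natural fatty acids, and readily leaves membranes for albumin. Labelled lipid products reaching the cell surface can also transfer to serum proteins. You provide 18 hours and 2 mL of medium with 10% serum, a very large sink beside one subconfluent monolayer, and then discard it. Undegraded sulfatide in lysosomes is much less accessible to that sink.

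The likely result is that corrected cells give a dimmer lane that still consists mostly of sulfatide. I would expect faint product bands, perhaps around a tenth of the lane or less, and possibly near background. I am fairly confident of a large shortfall from 50%, but its size is a judgement, since the rates of further breakdown and export are unknown. A range centred on 50% would risk failing perfectly good controls.

I would therefore leave the product percentage off the worksheet and base provisional acceptance on remaining sulfatide per unit of cell protein, expecting roughly half the value in deficient cells if uptake is similar. On the first run, send us extracts of the chase medium too, so we can see where the label went before you fix the limits.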